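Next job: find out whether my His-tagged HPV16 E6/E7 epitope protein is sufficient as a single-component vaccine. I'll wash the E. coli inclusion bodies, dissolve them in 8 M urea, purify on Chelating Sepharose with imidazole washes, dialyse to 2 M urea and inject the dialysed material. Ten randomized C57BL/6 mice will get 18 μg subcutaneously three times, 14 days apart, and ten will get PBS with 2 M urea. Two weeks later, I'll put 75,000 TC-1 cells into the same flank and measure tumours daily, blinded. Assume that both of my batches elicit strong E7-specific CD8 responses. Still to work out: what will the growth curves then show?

TC-1 is a C57BL/6-derived tumour line that expresses HPV16 E6 and E7 and presents the dominant E7 epitope on H-2Db. Primed E7-specific CD8 cells can therefore recognize and kill it. Two weeks after the third dose, vaccinated mice should have plenty of these cells ready, and they will face only 75,000 tumour cells with no established suppressive environment. These are favourable conditions for rejection.

The protein comes from E. coli, and I have no dedicated endotoxin removal step, so could residual lipopolysaccharide alter the outcome? Its direct inflammatory effect should largely subside within days, well before challenge, even in the same flank. It could well help prime the T cells through TLR4. However, I am already assuming a strong E7-specific response from both batches, and those cells will kill TC-1 whatever helped to prime them. The predicted curves stay the same. Endotoxin bears only on the further claim that the protein needs no adjuvant, for which I would need protection to persist with material verified to be low in endotoxin.

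In the PBS/urea group, I expect all or nearly all mice to develop palpable tumours within roughly one to two weeks, followed by steady growth towards the humane endpoint over the next few weeks. With either batch, the vaccinated curves should stay at or near baseline. Many mice, probably most, should remain tumour-free, and any tumours that do emerge should appear later and be smaller than those of controls on the same day. Ten mice per group, randomized and measured blind, should be ample to see a difference of that size. The curves will show strong protection by the vaccine preparation.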